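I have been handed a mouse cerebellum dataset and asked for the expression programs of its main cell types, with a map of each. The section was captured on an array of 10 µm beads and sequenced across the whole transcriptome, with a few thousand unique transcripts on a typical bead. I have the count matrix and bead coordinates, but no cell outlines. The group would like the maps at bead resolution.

I will run independent component analysis directly on the normalized beads. Units this small cause trouble when a panel of a few hundred genes leaves so few counts that a cell type's markers barely vary together. Components can then describe single genes, and pooling to about 40 µm helps. My beads each carry thousands of transcripts drawn from the whole transcriptome, so that shortage is absent, and pooling would only blur the layers. I will fit about 100 components and annotate them as usual from their contributing genes and maps.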